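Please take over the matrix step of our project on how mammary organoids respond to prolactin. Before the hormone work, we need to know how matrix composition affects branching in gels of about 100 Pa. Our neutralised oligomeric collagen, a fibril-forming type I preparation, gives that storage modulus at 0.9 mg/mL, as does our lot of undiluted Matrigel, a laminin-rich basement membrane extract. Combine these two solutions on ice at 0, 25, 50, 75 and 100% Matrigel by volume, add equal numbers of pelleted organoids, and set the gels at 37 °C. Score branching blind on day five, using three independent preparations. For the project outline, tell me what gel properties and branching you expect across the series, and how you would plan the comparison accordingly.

The series is intended to vary composition at constant stiffness, but matching the endpoints does not ensure that. Each solution dilutes the other. Collagen falls from 0.9 mg/mL through 0.68, 0.45 and 0.23 to zero, while Matrigel is below full strength in every mixture.

The two materials form different networks, and both are known to stiffen more than proportionally with concentration. With a square law and additive contributions, the five gels would be about 100, 63, 50, 63 and 100 Pa. With a cube law, the midpoint would be 25 Pa. The most dilute component may barely form a continuous network at all.

Interactions could offset this, since one network can brace another. However, Matrigel can also alter collagen fibril assembly, and nothing stated suggests that reinforcement would restore 100 Pa. Softer mixtures are therefore likely, although the depth of the dip is uncertain. Other differences matter less. Both stocks are near neutral, mixing on ice limits premature gelation, and equal pellets carry similar amounts of liquid into every gel.

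From known mammary organoid behaviour, collagen-rich gels should favour protrusive or invasive extensions, while Matrigel should favour cysts or rounded buds, depending on growth factors. The mixtures need not fall smoothly between these. Their softness could ease budding or reduce the traction needed for elongation, and weak, slowly setting gels risk letting organoids sink onto the plastic. A peak or trough in branching could then be mistaken for an effect of ligand ratio. Blind scoring and three preparations would reproduce that confusion faithfully.

The outline should predict a U-shaped stiffness profile, with the middle at roughly half the target or less, and a shift from protrusion towards budding as Matrigel increases. Before organoids are committed, all five compositions should be measured by rheometry after setting at 37 °C. Any soft mixtures should then be reformulated with a more concentrated collagen stock to reach about 100 Pa at the same Matrigel fractions. Branching will be compared across that matched series and reported against the actual concentrations of both components.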